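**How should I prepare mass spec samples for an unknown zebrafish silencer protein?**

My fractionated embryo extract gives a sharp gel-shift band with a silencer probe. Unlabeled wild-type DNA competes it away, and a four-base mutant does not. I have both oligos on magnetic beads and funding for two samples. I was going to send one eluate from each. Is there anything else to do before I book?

Sticky proteins bind both of your oligos about equally, whereas your factor strongly prefers one, though some will still land on the mutant. Your two eluates could therefore be mostly background, with the answer present in both. It also means that either bead can preclear a sample, while only wild-type beads should exhaust the factor.

Make your two samples this way:

- **For the experiment,** incubate half the extract with mutant beads, then put the supernatant on fresh wild-type beads.
- **For the control,** incubate the other half with wild-type beads, then put the supernatant on fresh mutant beads.

Match the DNA loading, use gel-shift salt with titrated poly(dI-dC), and allow roughly an hour in the cold per round. Wash the second beads alike, step-elute with salt, and send the active fraction plus its control. Rank hits by spectra and distinct peptides, and test the best together as well as separately.

This has little track record, so run gel shifts before paying. The activity must survive both rounds, remain after the mutant preclear and largely disappear after the wild-type one.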